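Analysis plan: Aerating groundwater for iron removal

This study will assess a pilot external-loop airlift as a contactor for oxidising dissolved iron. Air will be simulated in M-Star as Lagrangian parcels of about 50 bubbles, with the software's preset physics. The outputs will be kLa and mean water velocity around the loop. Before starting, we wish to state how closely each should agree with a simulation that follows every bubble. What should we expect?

With the presets, we expect slightly higher kLa but only about half the velocity, because each parcel's force scales with the square root of its bubble count. Agreement in kLa will therefore not validate circulation.

To match individual tracking, we will use a third-law coupling exponent of 1, retain small parcels and test each output against a run with one bubble per parcel. Any full-scale extension that proves unstable will use 0.9, with recovery treated as possibly partial. Measured velocity and kLa will determine which setting goes forward for design.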